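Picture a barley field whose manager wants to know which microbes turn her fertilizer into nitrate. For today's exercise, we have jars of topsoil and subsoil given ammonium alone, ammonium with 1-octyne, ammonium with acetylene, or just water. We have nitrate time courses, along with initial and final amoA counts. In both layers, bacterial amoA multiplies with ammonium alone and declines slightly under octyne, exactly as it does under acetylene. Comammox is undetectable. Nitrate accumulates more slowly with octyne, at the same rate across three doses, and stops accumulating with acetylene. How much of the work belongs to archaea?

Before we calculate anything, recall what we are asking octyne to do. It must silence the bacteria while leaving the archaea working. Ignoring growth, the octyne rate divided by the control rate equals a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity left over. When f is substantial, as it can be in sediment, we credit archaea with bacterial work. The warning sign is bacterial amoA increasing while nitrate accumulates under octyne.

Now look at our jars. These bacteria can clearly grow, because they multiply when given ammonium alone. Yet under octyne they behave just as they do under acetylene, in both layers. Raising the dose removes no further activity, which tells the same story. The inhibitor has done its job, as it generally does in soil, so we take f as zero and subtract.

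First, calculate nitrate production per gram of dry soil per day, using the same early, nearly linear interval for all treatments. We use nitrate because soil releases ammonium, which hides some of its consumption.

Second, subtract the acetylene rate from the other rates. Here that correction is negligible.

Third, assign the rate under octyne to the archaea.

Fourth, subtract that from the rate with ammonium alone, and assign the difference to the bacteria.

Fifth, divide each group's rate by the ammonium-only rate. If, for the sake of arithmetic, the total were ten units and the octyne rate three, the archaeal share would be thirty percent.

Finally, do this separately for topsoil and subsoil, carrying the replicate uncertainty through. Use the water-only jars to show how much the fertilizer stimulated nitrification.

If the shares differ between layers by more than their uncertainty, you can tell the manager that the two groups divide the work differently with depth under these incubation conditions.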